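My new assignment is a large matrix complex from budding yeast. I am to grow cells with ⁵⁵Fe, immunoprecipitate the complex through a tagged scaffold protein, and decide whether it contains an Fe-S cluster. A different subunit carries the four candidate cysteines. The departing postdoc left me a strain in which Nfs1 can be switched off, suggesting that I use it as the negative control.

Switching off Nfs1 activates iron uptake and overloads yeast mitochondria. Aggregated iron could follow my beads, raising counts despite cluster loss. I will instead deplete the cysteine-bearing subunit, and any other ligating subunit, which should spare iron regulation.

Provided lysate ⁵⁵Fe per milligram stays comparable, I will look for input-normalized bead counts to approach those of an unrelated tagged matrix protein. Blots will show whether the complex survives.

This concern comes from mammalian pull-downs, and findings vary among labs. I will test it here by counting lysate and control beads after Nfs1 shutoff.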